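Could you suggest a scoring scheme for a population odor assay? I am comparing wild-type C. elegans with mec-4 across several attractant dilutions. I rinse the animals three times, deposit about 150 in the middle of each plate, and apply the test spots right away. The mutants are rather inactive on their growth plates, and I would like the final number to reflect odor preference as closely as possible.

The natural first move is to run the assay longer or discard worms that never leave the center. Neither equalizes odor exposure. Rinsed mec-4 animals cling together for some 15 minutes, during which only wild type can use the newly formed gradient. Your most useful change is to postpone the odor for both strains.

Deposit the worms on unseeded plates with nothing spotted, and remove excess buffer. Wait 15 minutes and verify that they have spread out, extending the wait for everyone if necessary. Apply 1 µL of attractant and 1 µL of solvent on opposite sides. Five minutes later, apply 1 µL of 1 M sodium azide to each. Azide present from the beginning could catch worms before they have anything to smell.

Hold the plates at 18–22°C for one common duration longer than two hours. Count paralyzed worms in matching fields over the spots and use (odor − control) / (odor + control), reporting the fraction trapped alongside it. Solvent-only plates should score around zero. These timings rest on experience with one allele, so watch a pilot plate of yours.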